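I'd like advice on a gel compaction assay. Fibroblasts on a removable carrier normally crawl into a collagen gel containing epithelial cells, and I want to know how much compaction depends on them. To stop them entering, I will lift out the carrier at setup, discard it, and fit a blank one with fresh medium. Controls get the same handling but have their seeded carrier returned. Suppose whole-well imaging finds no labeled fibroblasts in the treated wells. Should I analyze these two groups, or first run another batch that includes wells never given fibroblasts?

Analyze the two groups you have.

Stopping cells from reaching a tissue becomes a poor test of dependence when the stopped cells stay in the system. They can keep releasing matrix and signals from wherever they collect. The known example is the fly embryo, where hemocytes held in the head by dominant-negative Rac can impair nerve cord condensation more than having no hemocytes at all. Had you immobilized the fibroblasts and left their carrier in the well, a separate fibroblast-free group would have been a sensible precaution.

Your carrier goes in the waste, however, and takes the cells with it. The medium is fresh, and your imaging covers the entire well. The treated wells are therefore already a verified fibroblast-free group, and the extra batch would repeat that condition.

Calculate the fraction of starting area that each gel loses over the same interval, and compare the group means. Report the difference as the overall effect of having fibroblasts in the culture, and skip the extra batch.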